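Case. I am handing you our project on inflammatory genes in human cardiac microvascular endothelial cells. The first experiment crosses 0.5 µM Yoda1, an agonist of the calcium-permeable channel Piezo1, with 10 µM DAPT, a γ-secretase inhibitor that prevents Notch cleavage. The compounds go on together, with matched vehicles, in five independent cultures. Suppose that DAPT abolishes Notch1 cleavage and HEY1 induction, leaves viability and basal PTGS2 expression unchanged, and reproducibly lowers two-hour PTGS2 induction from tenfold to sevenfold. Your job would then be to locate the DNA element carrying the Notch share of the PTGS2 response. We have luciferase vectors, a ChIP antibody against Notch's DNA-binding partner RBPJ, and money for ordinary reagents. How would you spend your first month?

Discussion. The proposed search assumes that the drop from tenfold to sevenfold reflects cleaved Notch acting on DNA. Toxicity and a shifted baseline are unlikely explanations, since viability and basal PTGS2 are unchanged. Solvent is matched, the effect reproduces, and loss of HEY1 induction argues against incomplete inhibition. The DAPT effect can be accepted as real.

Its route is less certain. DAPT blocks a protease with many membrane substrates, including cadherins, and leaves their uncut stubs in the membrane where Piezo1 operates. Notch1 cleavage itself also has a second known consequence in endothelium: the remaining transmembrane portion helps organise VE-cadherin junctions and Rac signalling without transcription. Either route could alter calcium entry or downstream kinase activity enough to remove a third of the response. PTGS2 is sensitive to such signals through both transcription and messenger stability. HEY1 shows that nuclear Notch signalling was blocked, but would disappear under all these explanations.

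There is therefore a substantial risk that no Notch element exists. The available tools would not reveal this readily. RBPJ can occupy DNA without active Notch, and deleting a calcium-responsive element from a luciferase construct could remove DAPT sensitivity and be mistaken for success. Mapping a 30% difference through transfection noise could also consume months.

The separating experiment blocks Notch transcription while leaving cleavage intact. RBPJ knockdown would do so, but also removes a repressor and could raise baselines. Dominant-negative MAML1 is cleaner, because it disables the activating complex.

The first month should go to that test, with cloning and ChIP deferred. Two weeks cover transducing cells with dominant-negative MAML1 or control vector, and two cover repeating the Yoda1 and DAPT cross in five cultures, with loss of HEY1 induction confirming the block. If the construct lowers PTGS2 induction to about sevenfold and DAPT adds nothing, nuclear Notch is implicated and RBPJ ChIP becomes worthwhile. If DAPT still removes its usual share, the effect lies outside the Notch transcription complex, and the element search should be dropped.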